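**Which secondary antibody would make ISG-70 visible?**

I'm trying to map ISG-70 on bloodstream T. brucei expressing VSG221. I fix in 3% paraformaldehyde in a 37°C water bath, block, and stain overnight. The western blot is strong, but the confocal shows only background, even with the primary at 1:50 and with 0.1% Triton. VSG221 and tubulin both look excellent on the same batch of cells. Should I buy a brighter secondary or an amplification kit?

**Best answer**

On a bloodstream trypanosome, the signal from a short surface protein depends on antibodies getting through the VSG coat, and fixation temperature affects whether they can. ISG-70 can be invisible after fixation at 37°C yet clear after fixation at 0°C. The likely reason is that mobile VSG gets cross-linked into a continuous layer, while a cold coat is fixed with openings in it.

A brighter secondary cannot help if the primary never binds. Nor can Triton, which extracts lipids without breaking protein cross-links. Your two controls work at either temperature, so they give no warning.

Repeat the preparation as follows, taking most care that **the cells themselves are cold before fixation starts**. Don't settle for room temperature.

1. Precool the centrifuge to 4°C. Stand 6% paraformaldehyde on ice alongside PBS (pH 7.5) supplemented with 10 mM glucose and 40 mM sucrose. Cells deprived of glucose may shed their coat.
2. Tip the warm culture straight into five volumes of that buffer.
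3. Spin, discard the supernatant, and rinse away remaining serum with another cold wash.
4. Gently resuspend in ice-cold buffer, add the same volume of fixative, and keep at 0°C for 10 minutes.
5. Wash twice, ideally cold, and let the cells adhere to poly-lysine.
6. Block with 5% BSA and 0.1 M methylamine for one hour, then apply your antibodies. Both can be done on the bench.

The mechanism is inferred and the supporting evidence is narrow, so verify this with your own antibody. Prepare cold-fixed and warm-fixed cells, each with and without 0.1% Triton, and leave the confocal settings unchanged between them. A coat-shielded external epitope should appear in both cold samples and neither warm one. Any claim of surface exposure still needs non-penetrating labelling, and this result would not mean that chilling uncovers ISG-70 on living cells.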